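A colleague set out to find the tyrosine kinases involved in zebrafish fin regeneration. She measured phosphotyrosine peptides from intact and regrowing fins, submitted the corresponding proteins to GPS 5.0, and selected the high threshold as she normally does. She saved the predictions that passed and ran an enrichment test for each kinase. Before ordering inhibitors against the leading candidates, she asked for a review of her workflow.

The threshold needs checking before anything is ordered. Her ranking assumes that each kinase has a reasonably distinct set of targets. With human proteins, GPS 5.0 tyrosine sets become less distinct at the high threshold, even for distant relatives. Tightening has this effect whenever it discards unshared sites proportionally faster than shared ones. Several of her candidates could therefore reflect one signal. Zebrafish may behave differently, so she should find out as follows.

1. Rescore a single zebrafish reference proteome without filtering, and restrict it to known phosphosites. Keep other predictors and kinase classes in separate analyses, since matching threshold labels are not equivalent.
2. Generate sets at the 15%, 9% and 4% false-positive rates.
3. Make the decisive comparison. For every kinase pair, divide the intersection by the union to get the Jaccard index, and tally at each rate the kinases reaching roughly 0.5 with any other. The chance level is about pq/(p + q − pq), where p and q are the fractions of sites covered.
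4. Connect those pairs in a network and look for links that cross families.
5. Tally the kinases assigned to each site at 4%. Sort sites into groups by number of database listings, and run Kolmogorov-Smirnov tests between neighbouring groups. An upward trend suggests that familiar sites are favoured, though it would not prove that this causes the overlap.
6. If tightening raises overlap, drop the most connected sites and repeat the calculation to see whether a shared core is responsible.
7. Starting from 15%, adopt whichever rate minimises overlap with adequate coverage. Rerun the enrichment, reporting strongly overlapping kinases jointly.

Demanding agreement from a second predictor would be a poor shortcut, because predictors agree little even about one kinase. The revised sets will show which candidates can be told apart, while their accuracy still needs testing in fins.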